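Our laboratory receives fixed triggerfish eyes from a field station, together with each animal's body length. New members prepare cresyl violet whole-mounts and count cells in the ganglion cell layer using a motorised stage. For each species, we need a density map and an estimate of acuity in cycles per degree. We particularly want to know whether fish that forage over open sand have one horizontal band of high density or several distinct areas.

Thick vitreous can be hardest to remove from the centre and horizontal meridian, where ganglion cells are often most crowded. Remnants weaken staining, so one band can appear as several patches with a half or a third of the true peak density.

1. Reserve spare retinas and measure each lens radius. Several preparations may fail.
2. Clear the vitreous without scraping the cell layer, then revisit the centre and meridian. Sketch any remnants so that you can match them to pale areas later. No removal technique is established as best, so judge yours by the staining.
3. Mount the retina ganglion side up, dry it overnight in formalin vapour in a fume hood, and stain it. This orientation exposes the cells to the dye.
4. Before counting, compare the meridian with the periphery. This step matters most, because peripheral counts can be normal on a failed slide. A truly sparse region has well-stained cells set far apart. A faint region is missing data.
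5. Start another retina if faintness overlaps the likely band or peak. A tighter grid cannot reveal unstained cells.
6. Count about 200 sites, aiming for a coefficient of error below 0.1. Resample the peak at half the grid size, since a narrow maximum can fall between sites.
7. Include displaced amacrine cells if you cannot distinguish them, and say so. In reef fish they lie mainly outside specialised regions, so a flat deduction tends to understate the peak.
8. Convert peak density D, in cells/mm², to acuity as √D/(2a). Here a = arctan(1/f) in degrees, and f is 2.55 times the lens radius in millimetres.
9. Check against cone maps, similarly sized relatives and behaviour. Behavioural acuity above your estimate suggests missed cells.
10. Report distinct areas only when they recur in clean, evenly stained retinas. Repetition alone is insufficient, because the same dissection can leave the same remnants.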